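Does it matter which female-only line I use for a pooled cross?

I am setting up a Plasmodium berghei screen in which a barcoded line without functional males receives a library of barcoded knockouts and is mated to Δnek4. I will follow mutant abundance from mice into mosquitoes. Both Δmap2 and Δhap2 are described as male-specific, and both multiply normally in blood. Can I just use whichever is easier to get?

Go with Δhap2, and test it before committing the library. The properties you list describe events before mating. Neither establishes that the deletion is harmless in the developing oocyst.

Your design has a built-in control. Once drug selection is complete, each mutant has exactly two barcodes, one for the background and one for its target. Background reads divided by the sum of both kinds should thus stay at one half. Work this out separately for each replicate in blood, in midguts about 12 days after feeding, and in glands at 21 days. Blood shows how much scatter is normal. If the mosquito values are lower or much noisier, use another donor.

Δmap2 can pass in blood and fail at both mosquito stages. Losing entire oocysts would remove both barcodes together, so a plausible explanation is that meiotic products inheriting Δmap2 replicate or survive less well. The mechanism is unproven and the evidence is narrow, so rely on your pilot for the size of any drop.

Simply discarding background reads will not repair a poor donor. It corrects the denominator, but interactions with your knockouts remain.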